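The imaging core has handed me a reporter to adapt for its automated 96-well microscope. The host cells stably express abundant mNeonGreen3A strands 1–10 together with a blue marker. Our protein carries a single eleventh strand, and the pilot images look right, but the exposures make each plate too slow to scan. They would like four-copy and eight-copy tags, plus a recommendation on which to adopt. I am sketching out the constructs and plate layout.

Which strand I repeat matters more here than how often I repeat it. With the native mNeonGreen3A strand, quadrupling the tag would buy only around a third more signal, however much partner these cells make. The copies probably bury each other's hydrophobic residues. That is a modeling inference, so my plate has to test the remedies directly.

I will begin by predicting the isolated array's structure and comparing its contacts with what the finished barrel needs. The tail is the place to look: its aspartate and two methionines do little for folding, while the methionines contribute to the predicted clump.

That tail comes off every copy. To positions 1–13 I will add a single aspartate or a pair, hoping that neighboring strands repel. I will also make both versions with phenylalanine 12 changed to tyrosine, and separate all repeats with five-residue glycine-serine spacers.

Arrays need a folded partner to be bright, so I will use H2B, which also simplifies segmentation. Should the supplier reject the repetitive DNA, I can double it through rounds of BglII/BamHI ligation, placing the glycine-serine junction inside a spacer. Each transcript will carry a red reference too.

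The plate gets every candidate at four and eight copies, next to native arrays. Those wells determine the winner. Single-tag wells only supply denominators, since they cannot reveal trouble between repeats. Total DNA stays constant. The line already provides excess partner, but transient delivery would call for fourfold excess large-fragment plasmid.

For blue-positive cells, I will compute B as the median of nuclear green divided by red, then report B(n)/B(1). Intact-protein wells will expose any impressive gain that merely reflects a feeble single tag.

Before recommending a length, I will take an emission scan to exclude a shift and search the brightest cells for aggregates, particularly at eight copies.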